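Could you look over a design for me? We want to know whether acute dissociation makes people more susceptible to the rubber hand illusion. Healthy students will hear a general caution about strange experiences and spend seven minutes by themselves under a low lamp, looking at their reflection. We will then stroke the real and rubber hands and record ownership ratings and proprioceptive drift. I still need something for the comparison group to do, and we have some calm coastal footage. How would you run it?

Most people would play the coastal footage. Under your conditions, though, nature video increases depersonalization/derealization (DPDR) in average and high trait dissociators, and absorption across the trait range. That narrows the contrast your illusion test depends on.

Hand the comparison group a factual article, keeping the lamp, room and timing identical. Reading brings no detectable DPDR increase, although average and high dissociators still become more absorbed. Collect trait scores on a previous day, and rate DPDR and absorption separately on either side of the seven minutes in each group. Check that DPDR climbs further with the mirror, high dissociators included. Pilot all three activities with plenty of average and high scorers, and reconsider the room and caution if both controls lift DPDR.

Why would scenery make anyone feel unreal? Nobody knows for sure. Passive, immersed staring may do it, or simply having nothing to do in low light. The room, instructions and questionnaires alone are not enough, since readers get those too.

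Go with the article unless your pilot shows a clear mirror effect with both controls near baseline.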